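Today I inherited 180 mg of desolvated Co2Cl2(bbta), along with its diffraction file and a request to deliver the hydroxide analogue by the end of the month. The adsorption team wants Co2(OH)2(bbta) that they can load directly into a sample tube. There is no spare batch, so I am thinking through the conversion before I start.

My instinct is KOH, which has precedent. But it can make a fair amount of Co(OH)2, and I could see chloride vanish and framework reflections persist while still handing over a mixture. If concentrated hydroxide is removing cobalt from the linker, as seems likely, excluding air will not save me.

I need a deep reserve of mild base, so I will use 1 M aqueous ammonia. At 1 mL per mg, that means 180 mL per soak and 540 mL for all three. Each gets 24 hours at room temperature, with filtration between them.

Then I need at least three daily water soaks, until the liquid stops testing basic, and a methanol rinse. I expect a yellow-orange powder. After 12 hours under vacuum at 160 °C, it stays under nitrogen.

Other groups' results are uneven, so I cannot assume this worked. Chlorine analysis will tell me whether to soak again. For purity, I will look for Co(OH)2 reflections and compare against the calculated 23.25% C, 1.30% H and 27.11% N. Low carbon and nitrogen would point to inorganic impurity or water.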